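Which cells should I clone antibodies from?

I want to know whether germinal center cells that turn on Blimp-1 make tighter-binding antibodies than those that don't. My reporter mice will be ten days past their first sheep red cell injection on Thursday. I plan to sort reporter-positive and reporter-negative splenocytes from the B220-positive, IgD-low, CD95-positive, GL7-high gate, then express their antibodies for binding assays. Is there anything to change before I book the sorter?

Best answer: Widen the reporter-positive sort. Rising Blimp-1 apparently goes with falling GL7, so your antibodies would mainly represent early differentiation. Keep your GL7-positive cells, but add the GL7-low or negative, reporter-bright cells from the same parent gate, which are also mutated. Don't add GL7-negative dim cells or conventional B220-intermediate, CD138-positive plasma cells. Both are mostly germline now and would muddy the affinity comparison. Support for these boundaries is slim, so sequence a few cells on either side before ordering constructs. Mutation alone won't tell you that an antibody binds your antigen.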